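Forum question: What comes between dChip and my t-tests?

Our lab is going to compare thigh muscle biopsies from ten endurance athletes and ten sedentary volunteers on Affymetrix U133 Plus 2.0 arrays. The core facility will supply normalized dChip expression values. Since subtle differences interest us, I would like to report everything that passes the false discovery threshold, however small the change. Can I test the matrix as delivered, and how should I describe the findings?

Best answer: Look at it first. After dChip, log ratios can still drift away from zero as intensity changes. When that drift varies among arrays, it adds noise, masks real effects and generates false positives. Removing it can lengthen your list or, since you have no fold-change threshold, wipe out most of it.

1. Convert to log2 and delete the control probe sets.
2. Build a reference, r, by averaging each row after discarding its five highest and five lowest values, which trims 25% per end.
3. For every array's values, x, plot M = x − r against A = (x + r)/2. Also plot the difference between group means against their average. If everything follows M = 0, test as planned. Otherwise, continue with global rank-invariant set normalization.
4. Choose about 5,000 probe sets with stable ranks across all twenty arrays, since a few hundred give erratic curves. One option, starting from N rows, is to rank within arrays, drop the (N − 5000)/4 with the greatest rank variance, and re-rank, for four rounds altogether.
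5. Using only that set, fit a lowess curve f(A) to each array's M with span 0.25. Confirm that it follows the points, and move toward 0.5 if intensity coverage is patchy.
6. Interpolate to all probe sets and calculate x − f(A).
7. Compare within-group variance, established training-responsive genes and hit lists before and after.

In the paper, you could safely write that hits lost on correction were sensitive to normalization and likely to be technical artifacts. Writing that they were proven false would go too far, because a real difference tied to transcript abundance would vanish too. Nor do straighter plots validate the new list, as the fit itself produces them.

If the plots bend, report the corrected analysis, build your conclusions on what survives, and check any crucial gained or lost gene by qPCR with external standards.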